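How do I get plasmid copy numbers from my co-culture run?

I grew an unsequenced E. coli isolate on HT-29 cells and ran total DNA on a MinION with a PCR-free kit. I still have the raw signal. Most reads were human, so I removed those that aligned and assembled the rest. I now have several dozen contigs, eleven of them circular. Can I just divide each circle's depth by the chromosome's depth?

You could end up reporting copy numbers for human repeats, which can escape alignment and assemble into circles. First establish which circles are bacterial, using Dam methylation, which E. coli has and humans lack.

Basecall again with a 6-methyladenine model, which needs no bacterial reference. Keep non-human reads with at least three confidently called Dam sites, half or more methylated. These cutoffs are unvalidated, so confirm that almost no human reads pass. Reassemble, then calculate your ratios for the methylated plasmids by mapping the unfiltered reads back, because selection penalizes short molecules.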